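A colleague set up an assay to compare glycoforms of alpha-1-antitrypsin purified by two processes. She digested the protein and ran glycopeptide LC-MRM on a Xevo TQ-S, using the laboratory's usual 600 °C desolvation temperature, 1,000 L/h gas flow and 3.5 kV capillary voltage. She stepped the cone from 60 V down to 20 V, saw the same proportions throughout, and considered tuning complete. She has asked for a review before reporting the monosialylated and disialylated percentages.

The percentages are not ready to report. Her ramp shows only that cone voltage does not change them. Sialic acid can be lost during spraying and drying, and she held heat and gas high throughout. Every run could therefore have converted the same share of disialylated peptide into the monosialylated form.

She first needs a direct readout. The m/z 138 oxonium ion is a good first choice for sensitivity, which she can confirm against 204 and 366. At the disialylated parent's retention time, she should integrate the parent area P and the monosialylated area D, then calculate F = D/(D + P). Native monosialylated peptide must be chromatographically resolved, or she will need a pure standard.

The most important change is to vary desolvation temperature, gas flow and capillary voltage together. A reasonable starting region is 350–450 °C, 400 L/h and 3 kV, with the cone at 40–50 V and offset at 50–60 V. She should run a factorial design with replicated center points, fit both F and parent signal, and choose the lowest F that leaves enough signal. Heat and gas are likely to matter most. Those starting values suit about 0.15 mL/min, so a faster flow may require more gas, with F rechecked at each increase.

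She should then screen cone voltage and offset against F, setting them for sensitivity if it stays level. This advice rests on one instrument model and one Fc peptide, so her peptide may behave differently, and the size of her bias must be measured.

Finally, she should correct response differences against released-glycan HILIC with fluorescence detection. Because this protein has several glycosylation sites, the reference glycans should come from the isolated site she monitors. For each glycoform, k is the reference fraction divided by the MRM fraction, and the corrected abundance is kA/Σ(kA), with A the peak area. She should validate on separate preparations, watching especially for disialylated values that remain low.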